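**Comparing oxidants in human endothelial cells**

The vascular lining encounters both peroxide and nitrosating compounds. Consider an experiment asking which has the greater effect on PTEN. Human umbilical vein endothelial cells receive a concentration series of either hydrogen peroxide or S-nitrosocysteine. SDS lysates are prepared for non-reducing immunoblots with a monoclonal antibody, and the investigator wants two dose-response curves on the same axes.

Most people would begin by dividing the faster, oxidized band by the sum of both PTEN bands. That calculation is fair only when every form is detected equally. S-nitrosocysteine can yield a product that gives little antibody signal, so the calculation may work for peroxide while making the nitrosating agent look falsely weak.

The safer common measure is depletion of the reduced band, which does not require seeing the product at all.

Begin by removing surplus alkylator, if any was used. Distribute each treated and control lysate among three reactions: vehicle, 20 mM ascorbate and 20 mM DTT. After 30 minutes at 25°C, protected from light, quench with non-reducing sample buffer containing 100 mM maleimide. Resolve matched aliquots on the same gel.

Express each reduced band relative to the total-protein stain in its lane. The combined PTEN bands must never serve as the loading reference, since oxidation can lower them. Designate the vehicle result R and the DTT result T, and draw both curves as

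**Percent loss of reduced PTEN = 100 × (1 − R_dose/R_untreated).**

Interpretation depends on the reductants. A constant T shows that the missing PTEN is still present and recoverable. Where recovery is complete, 100 × (1 − R/T) estimates reversible oxidation inclusive of the basal level. A falling T raises the possibilities of proteolysis, cell loss, irreversible oxidation and inadequate reduction.

DTT reverses both disulfides and S-nitrosothiols, so ascorbate, verified against a known S-nitrosothiol, is needed to separate them. Signal regained with ascorbate suggests S-nitrosation. Signal regained only with DTT supports a disulfide, which readily forms when an S-nitrosothiol meets another thiol.

Poor detection is documented only for one rabbit monoclonal in rat smooth muscle, so each antibody and oxidant needs checking. Wherever two resolved bands total T at all doses, the familiar ratio stands. Band loss is not calibrated occupancy, and it overlooks modifications that alter neither migration nor recognition.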